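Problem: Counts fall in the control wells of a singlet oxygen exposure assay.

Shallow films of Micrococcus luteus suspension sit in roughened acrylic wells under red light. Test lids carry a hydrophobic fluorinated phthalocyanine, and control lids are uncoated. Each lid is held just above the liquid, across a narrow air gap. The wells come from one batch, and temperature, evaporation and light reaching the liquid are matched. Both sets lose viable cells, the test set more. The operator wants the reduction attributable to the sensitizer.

Subtract the control log reduction from the test log reduction in the usual way. Calculate L = log10(initial count / final count) for each well, and take mean L(test) − mean L(control). Use at least three wells of each kind, sampled at the same times, and report the difference with its uncertainty.

An uncoated control can mislead when the sensitizer covers a surface that the bacteria touch. A hydrophobic fluorinated film can nearly eliminate adhesion to roughened plastic, so the control may show a loss that the coated vessel lacks. Subtracting it then understates killing.

Here the coating is on a lid separated from the suspension by air. Cells in both sets touch the same bare acrylic and have the same opportunity to stick to it. The control also receives the same light and warmth, so its loss is a fair estimate of the background in the test wells. Assuming that this loss and the killing act independently, the ordinary difference is the figure you want. Report the control loss beside it.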